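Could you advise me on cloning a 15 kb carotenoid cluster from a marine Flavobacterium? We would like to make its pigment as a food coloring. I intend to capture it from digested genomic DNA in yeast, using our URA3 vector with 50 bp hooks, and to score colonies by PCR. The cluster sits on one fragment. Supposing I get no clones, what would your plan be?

Most people would lengthen the hooks, but only about 130 bp fits between promoter and URA3. Instead, try 1 kb arms flanking the whole cassette, and linearize between promoter and gene so that 5-FOA kills cells with reclosed vector. This captures closely related Streptomyces clusters that short hooks miss, though the benefit isn't established for Flavobacterium. To check, transform equal amounts of each vector with the same spheroplasts and digest, and plate on 5-FOA. Screen both ends and the middle by PCR, then adopt the design yielding more correct clones.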